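A hasty reader sees clustered variants in a plant genome and concludes that the region is highly diverse. Yet long reads from sequence missing in the reference can land confidently on related repeats, where their differences are scored as variants. Sequencing more deeply can make accuracy worse.

Similarly, a malaria parasite gene that resists disruption looks essential. But constructs also fail on dispensable genes, and repeating the selection repeats the fault. Where few genes are essential, most failures may be technical. Both procedures credit every anomaly to the phenomenon being sought.

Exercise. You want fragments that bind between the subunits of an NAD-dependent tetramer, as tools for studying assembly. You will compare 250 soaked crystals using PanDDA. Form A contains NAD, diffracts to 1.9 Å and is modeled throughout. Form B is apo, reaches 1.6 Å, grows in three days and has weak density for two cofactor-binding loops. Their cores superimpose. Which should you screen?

Solution. This analysis reports disagreement with a reference, here the average density. Whenever unremarkable samples also disagree with a reference, false calls accumulate and may exceed true ones.

Form B's weak loop density suggests conformations that differ among crystals. These correspond to the misplaced reads and failed constructs, and the resulting events to false variants and falsely essential genes. The event count would overstate binding and obscure the interface ligands. Adding crystals would leave the source intact. Unlike the genome analyst, who can try a closer reference, you should make the samples themselves more alike.

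Screen form A. Despite their sharper diffraction and identical core, apo crystals with mobile loops can yield almost nothing but false events, and your question doesn't require an empty NAD pocket. Co-crystallize with saturating NAD, starting at 5 mM for 20 mg/ml protein, and omit substrates and inhibitors. Before using the library, analyze about 40 solvent-only crystals, which should show no recurring loop events.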